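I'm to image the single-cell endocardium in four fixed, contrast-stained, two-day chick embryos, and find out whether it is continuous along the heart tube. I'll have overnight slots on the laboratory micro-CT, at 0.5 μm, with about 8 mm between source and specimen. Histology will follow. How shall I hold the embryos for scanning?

That is a small gap and a long time for something so frail. Warmth from an instrument accumulates in whatever sits beside it, and if that object slumps during acquisition, no later alignment recovers its original form.

Thin membranes can collapse and the endocardium can lose definition in such scans, probably from the source's radiant heat. I could end up reporting breaks that my own scan had produced.

I'll embed each embryo in just-melted cocoa butter in a 4 mm straw. It sets as crystals, yet gives a smooth background at this scale. Then I'll jacket the straw with reflective Mylar to keep radiant heat off the tissue. A few snug layers are my starting guess, tied outside the field and checked for clearance all the way round. After settling, I'll repeat one projection several minutes apart, and add layers if anything is still creeping.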